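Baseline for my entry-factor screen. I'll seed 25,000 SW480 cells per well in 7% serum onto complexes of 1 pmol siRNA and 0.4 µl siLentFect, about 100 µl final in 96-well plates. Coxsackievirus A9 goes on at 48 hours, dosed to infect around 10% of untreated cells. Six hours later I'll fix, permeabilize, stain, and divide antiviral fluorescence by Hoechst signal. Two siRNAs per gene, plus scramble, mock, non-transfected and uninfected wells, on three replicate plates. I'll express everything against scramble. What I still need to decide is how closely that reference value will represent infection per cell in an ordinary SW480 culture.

Your scramble wells differ from an ordinary culture mainly by two days with cationic lipid and a short RNA duplex, so those deserve the closest look. Cationic lipids can perturb membranes and endosomes and bind surface heparan sulfate, which some coxsackievirus A9 strains use for attachment. That could move infection either way. However, the virus arrives after 48 hours in serum, by which time much of the lipid will have been internalised or bound by protein and the cell surface will have turned over. A small residual effect is plausible, but a severalfold shift is unlikely.

Toxicity or innate sensing could also lower infection. Your siRNA is at about 10 nM, a modest concentration at which a standard scramble rarely induces much antiviral activity. The 0.4 µl of lipid is fairly generous, but 25,000 cells in serum should tolerate it, and dividing by Hoechst largely corrects modest cell loss. Distorting the baseline would require surviving cells to make substantially less viral protein. That is more credible for individual siRNAs against essential genes than for scramble, so check nuclear counts and morphology when judging hits.

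The remaining steps are shared across wells. Serum, plastic, fixative and detergent should not separate scramble from untreated cells, and Hoechst is added too late to affect infection. The cells will probably be near confluence, though, so your comparison applies to a culture of similar density. Six hours at 10% infection gives essentially one cycle with little saturation.

I would keep scramble as the reference and expect it to represent ordinary infection per cell reasonably closely, at a rough estimate within 20 to 30%. Subtract the uninfected background, then report scramble relative to non-transfected wells on each plate. Your mock wells, assuming they contain lipid alone, will attribute any gap to lipid or RNA. No redesign is needed.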